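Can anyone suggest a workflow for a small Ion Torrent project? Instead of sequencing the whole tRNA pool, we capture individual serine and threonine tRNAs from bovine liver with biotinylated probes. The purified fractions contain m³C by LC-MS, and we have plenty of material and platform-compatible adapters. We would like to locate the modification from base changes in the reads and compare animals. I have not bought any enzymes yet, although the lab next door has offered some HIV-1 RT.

I would buy ProtoScript II. Your signal is created during cDNA synthesis, so the enzyme matters just as much with captured RNA and Ion Torrent as anywhere else. People expect an M-MuLV derivative to stall, yet this one traverses m³C readily and often inserts the wrong base. It tends to terminate less than HIV-1 RT and to mutate a little more than that enzyme or RT-1306. Being generally error-prone, or evolved for m¹A, does not make an enzyme best at m³C.

Here is how I would proceed.

1. Mix a synthetic m³C oligo into each fraction before attaching the 3′ adapter.
2. Incubate roughly two-thirds of the ligated material with AlkB D135S at 25 °C for two hours, keeping the remainder as untreated replicates.
3. Copy everything with ProtoScript II in the manufacturer's buffer plus 1 mM dNTPs and 10 mM DTT. Allow one hour at 42 °C, followed by 16 hours at 35 °C. The long incubation may or may not be necessary.
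4. Attach the second adapter to the cDNA so that aborted copies get sequenced too.
5. Sort oligo reads into stops before the site, stops immediately after copying it, and read-throughs. Score the reaction as mismatched read-throughs over all three groups combined.
6. Work out the non-C fraction at each tRNA cytidine, expecting mostly T. Its AlkB sensitivity is one minus the ratio of treated to untreated fractions.
7. Begin with minimums of 20 reads, 20% mismatches and 50% sensitivity. Tune them to your platform's background at unmodified cytidines and to how well replicates agree.

Look at position 32 first, and confirm any unexpected site another way. Leftover oligo signal after AlkB may be m³U formed during deprotection. Comparisons between animals are relative unless you calibrate.

The evidence behind the enzyme ranking is limited, and more magnesium or another sequence context could favor HIV-1 RT. Since you can borrow some, step 5 gives you an easy way to find out.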